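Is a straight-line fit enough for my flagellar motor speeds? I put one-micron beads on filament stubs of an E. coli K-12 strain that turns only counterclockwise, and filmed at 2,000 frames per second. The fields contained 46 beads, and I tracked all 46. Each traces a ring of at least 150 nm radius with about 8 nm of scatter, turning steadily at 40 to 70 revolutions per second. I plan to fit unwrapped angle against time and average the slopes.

Rotation puts spectral power in one direction, while noise contributes equally to both. That lets a directional spectrum find and time rotors whose tracks look like blobs. It matters when keeping only rings would favor slow motors, or when noise carries points across the center and erases turns.

You, however, kept every bead, and even your smallest radius is nearly twenty times the scatter. Nothing was selected out, and false center crossings are not a concern. Go ahead: unwrap the angles, divide each slope in radians per second by 2π, and report the mean with its uncertainty.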